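# Injected antibiotics as gut-sparing controls

## Injection can resemble oral dosing

To isolate microbial effects on plasma metabolites, you might subtract an injected antibiotic arm from an oral arm. Poor absorption does not guarantee a clean comparison. In male rats, a four-week course of intraperitoneal vancomycin at 50 mg/kg/day lowers plasma secondary bile acids and hippuric acid, partly resembling oral dosing. If these changes are microbial, subtracting that arm would understate the microbial effect.

The drug may reach gut bacteria through bile, but this has not been shown. It could instead alter liver or kidney handling of these metabolites, leaving the injected arm a valid systemic baseline.

## Reading hippuric acid and bile acids

Hippuric acid falls with oral or injected vancomycin, roxithromycin and streptomycin, most after oral dosing (up to about fivefold). A fall alone does not establish gut exposure. Look at kidney injury markers before attributing it to bacteria.

Taurine-conjugated primary bile acids respond more selectively. They rise with all three drugs given orally and with intraperitoneal roxithromycin, which is known to enter the gut. They do not clearly rise with intraperitoneal vancomycin, and they fall with subcutaneous streptomycin. A rise suggests gut exposure, but its absence is not a validated sign that the gut is spared.

## Comparing routes

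Give each route its own vehicle control. Cholic acid can differ up to a few thousandfold between control rats, and taurocholic acid also varies widely, so rely on neither alone.

One workable design samples plasma on days 7, 14 and 28, a day after the latest dose and after a 16–20 hour fast, though fasting may add variability. Calculate log10(value / median of untreated controls from the same study and day), fit treatment and day as fixed effects and animal as random, and contrast each arm with its vehicle.

## Other routes and animals

Subcutaneous streptomycin gives a profile distinct from oral dosing, but whether the drug or the route accounts for this is unknown. The pattern is not established for subcutaneous or intravenous vancomycin, single doses, or mice.

## Check feces before subtracting

Sequencing alone can mislead: oral streptomycin changes plasma markers while barely shifting 16S profiles.

Collect feces from injected and vehicle animals before dosing and around day 7. Assay the drug, ideally adding 16S sequencing or fecal bile acids. If drug appears or bacterial readouts shift, try another route and verify it likewise. If neither happens, use the arm provisionally as a systemic baseline, recheck at the end, and investigate host causes.

If you cannot test feces, report each arm against its own vehicle and do not subtract one from the other.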